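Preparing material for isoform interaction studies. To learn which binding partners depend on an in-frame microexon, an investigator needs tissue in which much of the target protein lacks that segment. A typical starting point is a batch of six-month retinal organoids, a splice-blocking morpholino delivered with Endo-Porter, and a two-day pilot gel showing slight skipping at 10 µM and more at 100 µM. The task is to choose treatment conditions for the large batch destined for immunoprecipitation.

The customary choice is the pilot's strongest concentration and a prompt harvest, but this risks collecting injured tissue before skipping has developed. Toxicity rises from around 25 µM, whereas skipping at 10 µM can keep growing for a month. Expect about a third of transcripts to be skipped after one application, and upwards of half with weekly applications. Therefore, give 10 µM weekly, alongside a control oligo, and collect protein no earlier than week four. Because support for this timing is narrow, verify it by RT-PCR on a few organoids each week before committing the batch.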